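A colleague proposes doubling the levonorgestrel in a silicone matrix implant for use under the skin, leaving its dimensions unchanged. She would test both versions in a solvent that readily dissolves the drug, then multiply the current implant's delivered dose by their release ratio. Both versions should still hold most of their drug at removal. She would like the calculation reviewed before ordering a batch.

This calculation fails for same-size silicone progesterone vaginal rings: from 375 to 1500 mg, solvent release roughly triples while release over about 18 days of wear barely changes. Whether implants behave similarly is unsettled, but if hers does, she will overestimate the dose.

She should recover a few implants per loading after equal times in the body and subtract residual drug from loading. If the ratio of released amounts matches the solvent ratio, she can scale. If it falls short, the first thing to try is calibrating each loading against its recovered implants. Hold the order for those assays.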